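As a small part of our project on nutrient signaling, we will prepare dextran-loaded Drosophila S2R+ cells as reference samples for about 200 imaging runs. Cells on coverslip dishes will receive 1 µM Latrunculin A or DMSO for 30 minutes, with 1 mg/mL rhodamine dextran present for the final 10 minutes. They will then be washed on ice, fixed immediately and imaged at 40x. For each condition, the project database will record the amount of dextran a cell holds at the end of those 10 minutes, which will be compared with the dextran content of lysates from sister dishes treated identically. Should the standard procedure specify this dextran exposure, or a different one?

The recorded quantity is the dextran present in a cell at ten minutes. Some tracer may already have been recycled by then, which would complicate an estimate of uptake rate, but recycling is a legitimate contributor to the amount held. A shorter pulse would measure something else with less signal. At 1 mg/mL, ten minutes should label endosomes adequately, and the preceding twenty minutes gives latrunculin time to act.

Imaged cells and their sister lysates have the same history through the cold wash, which largely arrests trafficking. Both could retain surface dextran, so their agreement would not itself prove internalization. However, dextran is mostly removed by thorough washing, and a substantial surface coat would be apparent in the images. Rhodamine is also fairly insensitive to endosomal acidity, so the different pH histories should contribute little.

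The samples diverge at fixation. A lysate captures the dextran remaining after washing, whereas a fixed cell reports only what stays through fixation and storage. Plain dextran lacks the amines needed for efficient aldehyde crosslinking and can escape as membranes become leaky. Drug and vehicle samples could both lose it while keeping a convincing ratio, leaving the recorded amounts too low. The stated reagent does not establish whether it is fixable, but that can be settled without changing the exposure.

Latrunculin also rounds these normally flat cells and may loosen their attachment. Detachment does not inherently distort a comparison already expressed per recovered cell. Rounding matters more, because a single focal plane would sample different fractions of treated and control cells, while lysis samples their entire volume.

Specify the exposure as written, 1 mg/mL for the final ten minutes, which is very likely adequate for this endpoint. Use lysine-fixable rhodamine dextran in both sets of dishes to limit the risk of loss after fixation, and sum background-corrected fluorescence through the full depth of each cell.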